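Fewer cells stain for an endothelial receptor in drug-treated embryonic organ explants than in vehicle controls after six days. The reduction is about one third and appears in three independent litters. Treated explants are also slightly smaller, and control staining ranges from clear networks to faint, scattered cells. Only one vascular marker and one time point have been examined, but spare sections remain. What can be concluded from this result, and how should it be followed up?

You can conclude that the drug reproducibly reduces the number of cells with detectable receptor at day six. You can't yet say there are fewer endothelial cells, because they may still be present and expressing less of it. That is especially plausible if the receptor is regulated by the drug's target pathway, as VEGFR2 is by VEGF signalling. True endothelial loss and a general slowing of growth are the other main explanations.

Start with the spare sections. Co-stain the receptor with ERG, which marks endothelial nuclei and is easy to count, and with endomucin, CD31 or VE-cadherin. Express counts per total nuclei or tissue area to account for the smaller explants. If ERG-positive cells are preserved but fewer carry the receptor, it has been downregulated. If all the markers fall proportionally, endothelium is selectively depleted. If the difference vanishes after normalisation, it probably reflects overall size. Add cleaved caspase-3 and Ki67 on adjacent sections to see whether death or reduced proliferation is endothelial or widespread.

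The variable controls need attention, because faint cells easily slip below a threshold. Stain both groups together, with freshly fixed embryonic organ as a reference, and score three to five matched levels per explant blind, using litter as the replicate. Uneven reference staining points to fixation or staining. A crisp reference beside patchy controls suggests that culture is affecting either the marker or the vessels. In embryonic mouse lung explants, VEGFR2 (KDR) can become unreliable while endomucin still labels the endothelium, though other organs may differ. If only your receptor is patchy, count cells with a marker that is consistent across controls. If all the markers are patchy, the vessels are probably regressing, which is common without blood flow. In that case the drug may be accelerating a decline rather than blocking growth.

Next, collect explants at days zero, two, four and six, with three doses spanning about tenfold. An effect that precedes the size difference, or appears at a dose that spares growth, argues for a specific vascular action. Whole-mount CD31 staining will show the network better than sections. If control vessels deteriorate, use an earlier endpoint or try 25 to 50 ng/mL VEGF-A, unless the drug targets that pathway. Finally, confirm the effect with an unrelated compound against the same target.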